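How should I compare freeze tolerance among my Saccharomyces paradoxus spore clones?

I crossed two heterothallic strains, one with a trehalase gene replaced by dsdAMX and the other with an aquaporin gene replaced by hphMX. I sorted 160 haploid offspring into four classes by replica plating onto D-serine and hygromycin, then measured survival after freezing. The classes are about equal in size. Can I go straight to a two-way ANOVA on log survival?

Your class labels come from whether a patch grew, which is an indirect readout of its DNA. On D-serine, growth also depends on uptake and the nitrogen source, so a carrier might struggle or a noncarrier might show background growth. These calls can be much less accurate than hygromycin calls. Equal classes will not reveal mistakes running both ways, and correct parental controls say little about recombinant backgrounds.

The essential job before the ANOVA is to type the dsdAMX locus by colony PCR in all 160 clones, whether they grew or not.

1. Sample the stocks that supplied the freezing assay. Put three primers in each reaction: one outside the replaced region, one in dsdAMX and one in the trehalase gene, spaced so the alleles give different band sizes. Run each parent and a reaction without template.
2. Redo any blank reaction. Restreak clones showing both bands and check their ploidy.
3. Keep your hygromycin scores, but test about 30 clones across the four classes by PCR. A confirmed error means typing that locus throughout. Finding none only puts the rate below about 10%, using the 95% bound of 3/n.
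4. If you have RNA or genome reads, verify that deleted genes show only background signal.
5. Cross-tabulate plates against PCR, looking for patterns by direction, plate and aquaporin genotype. Retest conflicts from single colonies.
6. Save plate, PCR and final calls in separate columns. Leave unsettled genotypes missing, recheck segregation and run the ANOVA on the final column.

This matters because random, symmetric mislabeling at rate e scales the trehalase effect and the interaction by roughly 1 − 2e in balanced classes. If sickly clones are preferentially mislabeled, you could also get a spurious interaction.

The evidence for this problem is limited and may not carry over to your species. Your cross-tabulation will show whether plates alone will do next time.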